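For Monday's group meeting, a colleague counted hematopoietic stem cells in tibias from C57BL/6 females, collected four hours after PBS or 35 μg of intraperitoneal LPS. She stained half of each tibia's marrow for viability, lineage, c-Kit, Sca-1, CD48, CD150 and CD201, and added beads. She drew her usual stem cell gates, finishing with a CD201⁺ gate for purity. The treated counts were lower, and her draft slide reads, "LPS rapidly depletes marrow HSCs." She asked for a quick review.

The last gate could explain the whole decrease. HSCs turn CD201 down markedly within four hours of LPS, so they fail that purity requirement while still sitting in the tibia.

She can fix this from her existing files. For every mouse, she should gate live single Lin⁻ c-Kit⁺ Sca-1⁺ CD48⁻ CD150⁺ cells and stop there. The number per tibia is (gated events ÷ bead events) × beads added ÷ 0.5.

CD201 belongs on a second plot, showing its intensity, the percentage positive and both subset counts, with the cutoff taken from a fluorescence-minus-one control. A level total, with cells moving from the positive subset to the negative one, would change her headline to "LPS lowers CD201 on phenotypic HSCs."

That is the expected outcome under her conditions, though it rests on limited evidence. She should therefore overlay the groups' Sca-1 and c-Kit histograms. If those shift and the total differs, counting with and without Sca-1 will help reveal progenitor contamination. The depletion claim should come off the slide in the meantime.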